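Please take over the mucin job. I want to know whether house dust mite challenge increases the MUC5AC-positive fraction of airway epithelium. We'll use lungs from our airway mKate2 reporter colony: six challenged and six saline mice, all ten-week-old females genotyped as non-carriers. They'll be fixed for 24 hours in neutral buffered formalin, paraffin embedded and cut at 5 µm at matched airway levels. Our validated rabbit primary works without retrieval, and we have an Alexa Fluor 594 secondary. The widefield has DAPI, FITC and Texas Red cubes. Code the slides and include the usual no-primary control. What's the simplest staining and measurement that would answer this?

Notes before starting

The readout is the share of epithelium containing MUC5AC, so I need a trustworthy red signal and a fair denominator. The colony name gives me a moment's pause, because mKate2 would come through the Texas Red cube alongside Alexa Fluor 594. But all twelve animals are genotyped non-carriers. They have no reporter to express, which leaves no reason to change the secondary or add a reporter control.

Formalin-fixed lung does fluoresce on its own, especially elastin and red cells, and mite challenge will bring in eosinophils. Most of that lies outside the epithelium, however, and tissue background is generally milder in red than in green. Packed mucin granules should stand well above it, and the requested no-primary control will show what remains. A rabbit primary also avoids the endogenous immunoglobulin trouble an anti-mouse secondary would cause in inflamed lung.

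Epitope masking hardly argues for extra work, since 24 hours is ordinary fixation and the antibody is validated without retrieval. Sampling could matter more, as goblet cells concentrate proximally, but the airway levels are already matched. Outlining the epithelium from basement membrane to apical surface will account for thickening and keep secreted luminal mucus out of the measurement.

I'll go ahead as proposed, staining the coded slides in one batch with the no-primary control: dewax, rehydrate, block, apply the rabbit primary and Alexa Fluor 594 secondary, then counterstain with DAPI. At each matched level I'll pick airways by morphology and image DAPI and Texas Red at fixed, unsaturated exposures. One threshold, set against the control, will define positive pixels. For each mouse I'll divide summed positive epithelial area by summed epithelial area, then break the code and compare six values against six with a Welch test, reporting the difference and its confidence interval. Very little staining in saline airways would be normal for mice. I'm confident this will answer the question as it stands.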